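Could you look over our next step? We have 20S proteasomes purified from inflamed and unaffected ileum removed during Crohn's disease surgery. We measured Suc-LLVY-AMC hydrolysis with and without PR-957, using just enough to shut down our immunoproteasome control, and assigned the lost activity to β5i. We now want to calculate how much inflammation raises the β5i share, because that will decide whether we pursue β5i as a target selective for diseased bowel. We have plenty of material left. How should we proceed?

Recalibrate before taking that ratio. Healthy small bowel contains intermediate proteasomes, and the β1–β2–β5i form needs more PR-957 than immunoproteasome does. Your dose may leave it partly active, lowering your baseline. If inflammation shifts the pool toward immunoproteasome, you would overstate the increase and the target's selectivity.

First, purify that single intermediate from standard-proteasome cells strongly overexpressing β5i, and confirm by immunoblot that β5 is gone. Titrate it from 10 nM to 10 µM beside standard, β1i–β2–β5i and immunoproteasome references and both tissues, matching enzyme concentration and pre-incubation.

Choose the dose that fully blocks the single intermediate while sparing standard proteasome, or else gives the widest gap. Going higher blindly would count β5 as β5i.

With I = 1 − treated rate/vehicle rate, calculate f = (I_sample − I_standard)/(I_reference − I_standard). The immunoproteasome reference gives the lower estimate and the single intermediate gives the upper. Carry both into your ratio.

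The evidence for this shift is thin and comes from engineered cells, so trust your own curves and test whether β5i immunodepletion reduces the resistant activity.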